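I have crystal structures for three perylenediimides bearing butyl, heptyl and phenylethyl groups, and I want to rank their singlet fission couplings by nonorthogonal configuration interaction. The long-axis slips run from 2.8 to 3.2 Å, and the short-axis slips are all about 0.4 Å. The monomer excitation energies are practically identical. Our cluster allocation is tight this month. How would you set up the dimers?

The usual economy is to cap the nitrogens with hydrogen or methyl, but at your slips that probably deletes hydrogens resting over the adjacent π core. These can strengthen or weaken coupling, by up to roughly twofold, without moving excitation energies, so your order could reverse.

Locate the contacts in each untrimmed dimer and cut beyond them, leaving ethyl or longer, with the crystal conformation and stacking preserved. Because ethyl is only lightly tested, budget one inexpensive full-substituent comparison per crystal and lengthen any cap that fails. Treat couplings as tied unless their gap clearly exceeds the leftover discrepancy.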